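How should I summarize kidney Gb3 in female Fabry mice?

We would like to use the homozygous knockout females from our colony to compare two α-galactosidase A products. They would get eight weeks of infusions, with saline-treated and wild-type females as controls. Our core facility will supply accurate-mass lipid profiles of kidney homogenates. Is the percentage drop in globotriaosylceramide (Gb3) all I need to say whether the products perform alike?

Check what makes up that drop first. In male Fabry mice given 0.3 to 1 mg/kg fortnightly for eight weeks, kidney Gb3 lacking extra hydroxyls declines, but the mono- and di-hydroxylated forms hardly move. Roughly half the total stays behind, and products that differ in the heart can give matching kidney totals. This pattern has not been established in females, so test it in yours.

Ask the core to extract all three classes. Ordinary d18:1/16:0 Gb3 belongs to the non-hydroxylated class, and each additional hydroxyl shifts the mass by 15.9949 Da. Scale to the internal standard and protein, then add up each class within each mouse. Give the classes and the total as percentages of saline-treated females, and show the wild-type baseline. Compare species of matching chain length and unsaturation to see whether any persistence follows hydroxylation.

If the hydroxylated forms are scarce or decline with the rest, use your overall percentage. If they are plentiful and unchanged, list them separately and first try comparing the products on non-hydroxylated Gb3, keeping the total in view.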